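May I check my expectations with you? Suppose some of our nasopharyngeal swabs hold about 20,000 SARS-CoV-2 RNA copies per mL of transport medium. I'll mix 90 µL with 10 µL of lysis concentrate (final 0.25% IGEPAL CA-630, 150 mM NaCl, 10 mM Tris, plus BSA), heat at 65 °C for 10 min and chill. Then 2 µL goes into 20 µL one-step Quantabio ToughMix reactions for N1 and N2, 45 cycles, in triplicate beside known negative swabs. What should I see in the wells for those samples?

The fluorescence reports probe cleavage as N1 or N2 is amplified, so what matters is how many intact targets reach each well. Your sample holds 20 copies per µL, or 18 after adding concentrate, giving about 36 copies per reaction. Chance sampling would essentially never leave a well empty at that level.

Swab RNases could attack RNA once the detergent opens the virions, and 65 °C will not reliably destroy them. However, the amplicons are short, and you would need to lose roughly 90% of the targets before dropouts became common. That is unlikely for most swabs if you chill and proceed promptly. Inhibition is the other way to hide a signal, but ordinary transport medium at 9% of the reaction and IGEPAL at 0.025% should be tolerated by ToughMix. This assumes your medium contains no guanidinium, which would be unsuitable for direct addition.

Without viral RNA, the wells should stay flat, since primer dimers do not normally cleave these probes. Your negative swabs will show whether contamination or late drift could be confused with a weak positive.

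You should see late but clear amplification curves for both N1 and N2, usually in all three replicates, at a Ct of roughly 33 to 36 depending on your instrument and threshold. Replicates may differ by up to about a cycle, and an unusually mucous swab may run later or lose a well. The negatives should remain flat through 45 cycles.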